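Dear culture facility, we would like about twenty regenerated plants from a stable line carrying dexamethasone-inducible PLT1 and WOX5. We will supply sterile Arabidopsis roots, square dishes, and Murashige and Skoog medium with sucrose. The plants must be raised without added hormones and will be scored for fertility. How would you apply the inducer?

Dear colleague,

The simplest way is to mix it into the medium, which stimulates all the tissue at once. That calls for a moment's thought, since strong stimulation can start more development than gets finished. Tomato leaves carrying these genes respond to such medium with crowds of embryos that stall at the globular stage, and so they are induced locally with a bead.

For that trouble to arise, however, the exposure must exceed what the tissue can take while still producing plants. You are sending Arabidopsis roots, which are known to regenerate under this treatment.

We will therefore lay them directly on hormone-free medium containing 10 µM dexamethasone. Continuous exposure and a pulse of five to seven days both work. We suggest a week of induction, followed by transfer to plain medium to grow the plants on.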